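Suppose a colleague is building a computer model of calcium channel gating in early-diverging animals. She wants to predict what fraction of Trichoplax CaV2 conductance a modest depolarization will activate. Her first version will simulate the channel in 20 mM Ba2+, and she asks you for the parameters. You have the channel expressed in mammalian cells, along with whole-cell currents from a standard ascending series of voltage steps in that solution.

Record those curves again with a 50 millisecond prepulse to -200 mV directly before every test step, and only then give her numbers.

Why go to that trouble? When barium flows through this channel, the response weakens from one pulse to the next. You can sit at -100 mV for a whole minute between pulses and it still weakens. Your most positive steps came last, so they lost the most. The curve may look perfectly smooth, but its midpoint is probably too negative, and her model would then open too many channels for a small depolarization. The prepulse halts that weakening.

At the rig, you take a little baseline at -100, drop to -200 for the 50 milliseconds, and go straight up to the test voltage. Stay long enough to see the peak, starting with 200 milliseconds. Come back to -100 and wait 30 seconds. Work through -50 to +80 that way, and use the same prepulse if she later wants calcium data.

Now convince yourself that it worked. Step to +10 over and over, with the prepulse and without, and graph the peaks in order. The prepulse should make the barium graph horizontal, and in calcium it should make no difference. Keep an eye on leak, because you are asking a lot of the seal. If the current falls regardless, suspect something else. We do not understand the mechanism, and nobody has shown these settings to be the best.

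Then divide each peak by its driving force, avoiding points near reversal, normalize, and fit a Boltzmann curve. The fraction she wants is 1/[1 + exp((Vhalf - V)/k)], so hand her your midpoint, Vhalf, and your slope factor, k. Expect a midpoint around -10 mV. Label it as a barium value, because in the same concentration of calcium it lies nearer +5.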